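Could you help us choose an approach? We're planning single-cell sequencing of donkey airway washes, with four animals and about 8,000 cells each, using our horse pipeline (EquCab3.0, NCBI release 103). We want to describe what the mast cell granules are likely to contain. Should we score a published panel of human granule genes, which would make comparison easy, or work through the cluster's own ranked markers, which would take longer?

A fixed panel retrieves genes by their labels, so it is only as good as the labelling of your reference. Anything stored under an unrelated name scores as absent, however abundant it is. A ranked list brings strongly enriched genes to your attention whatever they are called.

Your donkey reads will inherit the horse labels, and in that annotation tryptase appears to have been named RET. I can't be sure how donkey reads will map, but I suspect that they will land on the same entry. The panel would then have you reporting granules without tryptase.

Take the second route, and check what the odd entries encode. Find the cluster using MS4A2, FCER1A, LTC4S and HPGDS, sort its markers by fold change, and see whether RET is near the top. Pull that entry's protein from your reference and align it with human tryptases. You are looking for close homology over about 275 residues, with the catalytic histidine, aspartate and serine conserved. If you find that, and expression follows MS4A2, report it as "tryptase (annotated as RET)".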